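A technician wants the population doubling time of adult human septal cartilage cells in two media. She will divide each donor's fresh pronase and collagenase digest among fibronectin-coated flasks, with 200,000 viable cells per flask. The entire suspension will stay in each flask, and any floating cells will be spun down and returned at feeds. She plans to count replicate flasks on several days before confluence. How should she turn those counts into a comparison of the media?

The usual approach is to plate on fibronectin and attribute the resulting growth to the population you meant to culture. That becomes flawed when a wash at 20 minutes is assumed to leave rare progenitors. Roughly half of a fresh adult septal digest survives such a wash, and because the benefit varies among laboratories, it needs checking against unsorted cells from the same donor.

Here, every cell stays in its flask. Fibronectin is simply the growth surface for the whole digest, so the ordinary calculation applies.

1. **Describe how the counts arise.** During exponential growth, the population increases at a rate proportional to its size. Thus dN/dt = kN, where N is the viable count and k is the net growth rate.

2. **Integrate between two times.** This gives N₂ = N₁ × exp[k(t₂ − t₁)].

3. **Solve for the rate.** Taking logarithms gives k = ln(N₂/N₁)/(t₂ − t₁). With several counting days, k is the slope of ln N against time.

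4. **Convert to a doubling time.** Setting N₂/N₁ to 2 gives T = ln(2)/k. A fourfold increase over six days, for example, would mean a doubling time of three days.

5. **Choose the right interval.** Freshly digested cells lag before dividing, and crowded cells slow down. Including either phase lengthens the apparent doubling time, so fit only the straight part of the logarithmic plot. Use a count taken after the lag as the starting point, rather than the 200,000 cells seeded.

6. **Pair the media by donor.** Harvest and count all flasks in the same way, calculate T for each donor in each medium, and take the difference within each donor. Replicate flasks improve precision, but donors are the independent units.

Go ahead with the coated flasks as planned, and report the mean paired difference in doubling time with its confidence interval.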